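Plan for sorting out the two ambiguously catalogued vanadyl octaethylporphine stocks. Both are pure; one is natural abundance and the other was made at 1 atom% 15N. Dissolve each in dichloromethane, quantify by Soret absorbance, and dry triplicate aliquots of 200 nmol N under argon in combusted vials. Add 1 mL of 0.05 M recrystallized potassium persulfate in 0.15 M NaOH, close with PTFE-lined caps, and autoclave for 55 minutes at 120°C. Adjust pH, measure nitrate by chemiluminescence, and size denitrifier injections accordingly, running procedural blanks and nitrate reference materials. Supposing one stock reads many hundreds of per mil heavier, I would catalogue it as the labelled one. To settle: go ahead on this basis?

The size of the expected difference sets how much error we can tolerate. Natural nitrogen is about 0.37 atom% 15N, so a stock at 1 atom% should read roughly 1,700 per mil heavier. We only need to tell which stock is which.

The main chemical concern is incomplete oxidation. Vanadyl octaethylporphine is robust and insoluble in water, so a dried film may digest poorly, and nitrate reference materials would not reveal that. Oxidant supply is adequate: 200 nmol N means 50 nmol porphyrin, against which 50 µmol persulfate is roughly a ninefold excess for complete oxidation. The 150 µmol of hydroxide also exceeds the roughly 100 µmol of acid generated. Conversion could still be partial and could differ between films, but the resulting fractionation should be tens of per mil at most, as a rough estimate. Measuring nitrate before sizing the injections takes care of variable yield.

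Reagent nitrogen would pull both readings towards natural abundance, and unequally if recoveries differ. Yet even if half the nitrate came from the blank, the labelled stock would still read roughly 850 per mil heavy. An ordinary blank could hide the label after a nearly failed digestion, which the nitrate measurements and procedural blanks would expose, but it could not make the unlabelled stock look strongly enriched.

We may also be calibrating far beyond the range of the references, and some carryover between injections is possible. Those could bias the exact enrichment or narrow the gap without plausibly reversing the order. Any Soret error changes the amount digested and leaves its isotope ratio essentially alone.

Go ahead as planned. Given two pure stocks with only these two possible identities, I would be very confident cataloguing the one that reads many hundreds of per mil heavier as labelled, with a negligible risk of these errors swapping the assignment.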